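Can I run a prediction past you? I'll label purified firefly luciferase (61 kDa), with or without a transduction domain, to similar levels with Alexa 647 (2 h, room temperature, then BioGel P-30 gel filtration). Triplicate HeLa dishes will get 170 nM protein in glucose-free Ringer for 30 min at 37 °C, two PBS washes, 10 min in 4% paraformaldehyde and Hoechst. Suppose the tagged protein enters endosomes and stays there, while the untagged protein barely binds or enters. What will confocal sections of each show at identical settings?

I'll start with what the dye experiences. After two hours it is either attached to luciferase or largely hydrolysed. P-30 excludes the 61 kDa protein and retards the roughly 1 kDa dye. Could leftovers mimic uptake? Free Alexa 647 is highly charged, crosses membranes poorly and mostly washes away. It would also affect both preparations similarly, so I can't see it creating a tag-dependent signal.

The cells meanwhile spend 30 minutes without glucose, but their reserves and mitochondria should sustain endocytosis that long. The tagged protein binds, is engulfed and reaches endosomes. Some may still be outside and survive two PBS washes, adding a surface rim, although a section through the nucleus should distinguish that from internal vesicles. I also wonder about redistribution during fixation, but paraformaldehyde should crosslink a protein this large in place, and no detergent or solvent follows.

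I therefore expect the tagged protein to give distinct far-red cytoplasmic puncta, some peripheral and some near the nucleus, possibly with some edge staining. There should be little diffuse cytosolic signal and essentially none within the Hoechst-stained nuclei. At identical settings, cells given untagged protein should be nearly dark in the Alexa channel, with at most a few faint spots.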